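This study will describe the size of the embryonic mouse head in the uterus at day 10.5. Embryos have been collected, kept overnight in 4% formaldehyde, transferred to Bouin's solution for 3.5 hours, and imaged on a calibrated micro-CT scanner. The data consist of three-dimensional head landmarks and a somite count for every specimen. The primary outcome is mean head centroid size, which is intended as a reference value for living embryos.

Fresh centroid size will be estimated as measured centroid size divided by 0.735. This preparation can shrink heads by roughly a quarter in linear size, which scanner calibration cannot detect and a customary 10–20% allowance would undercorrect. No cube root will be taken, because centroid size is already linear. We will report the measured value, the factor and a rounded estimate, assuming similar shrinkage along all axes.

The factor has limited support, and findings elsewhere are mixed. We will therefore photograph additional embryos fresh and after processing, and substitute our own ratio of processed to fresh mean size.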